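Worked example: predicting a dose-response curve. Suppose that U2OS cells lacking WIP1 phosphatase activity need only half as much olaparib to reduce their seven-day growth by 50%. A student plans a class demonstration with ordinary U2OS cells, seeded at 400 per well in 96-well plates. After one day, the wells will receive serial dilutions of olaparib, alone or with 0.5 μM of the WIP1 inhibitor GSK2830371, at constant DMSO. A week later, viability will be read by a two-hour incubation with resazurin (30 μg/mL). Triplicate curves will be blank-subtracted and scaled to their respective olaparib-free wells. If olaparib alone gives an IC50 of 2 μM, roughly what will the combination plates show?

We first need the inhibitor to turn ordinary U2OS cells into cells lacking WIP1 activity. They express a truncated, stabilised WIP1, but it retains the catalytic domain where GSK2830371 binds, and 0.5 μM is an effective cellular concentration. We can therefore expect most of the stated sensitisation.

Next we ask whether the inhibitor alone could spoil the comparison. U2OS cells have functional p53, so blocking WIP1 may slow their growth. However, we scale each curve to its own olaparib-free wells. If the inhibitor alone lowered the signal to, say, 75%, that value would become the combination curve's 100%. We would be in trouble only if growth nearly stopped, which is unlikely in this line at this dose.

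Could the controls outgrow the assay? With a doubling time of roughly 30 hours, 400 cells become roughly 20,000 to 35,000 over eight days, depending on the initial lag. They approach confluence only at the end, and two hours with resazurin is a reasonably short incubation. Slight flattening at the top could nudge the apparent IC50s upward, but it would take prolonged crowding or exhausted dye to hide a twofold shift.

So we draw two descending curves, both starting at 100%, with the combination shifted left by about 0.3 log units. Its IC50 should be about 1 μM olaparib, compared with 2 μM for olaparib alone. At 2 μM, the combination wells should read roughly a third of their own control if the slope is near one.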